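Sulfamide coupling is meant to join two amino esters while preserving their three-dimensional arrangement. One route uses prolonged heating with excess base and can scramble that arrangement, probably by briefly removing protons from the stereocentres. Pure starting materials then give a mixture of isomers with identical masses.

Acetone precipitation is meant to clear detergent from histone proteins. In basic buffer it can also produce heavier forms that resemble natural variants, probably through reactive acetone derivatives. In each case, handling adds diversity that the starting material lacked.

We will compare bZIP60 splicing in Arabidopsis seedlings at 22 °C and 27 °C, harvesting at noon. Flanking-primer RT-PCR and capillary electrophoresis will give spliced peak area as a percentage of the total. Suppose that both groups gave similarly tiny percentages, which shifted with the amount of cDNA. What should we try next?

Before increasing the heat, notice that the minor form is counted only after a reaction capable of making it. Such products set a floor beneath every measurement.

| Part | Coupling | Histones | Splicing |
|---|---|---|---|
| Input | Pure esters | Protein | Unspliced cDNA |
| Treatment | Hot base | Basic acetone | PCR |
| New form | Stereoisomer | Satellite | Spliced-size product |

PCR does produce this small peak, probably because of bZIP60's double hairpin, so both groups could seem to splice when neither does. Dependence on cDNA amount suggests a separate fault, saturation of the unspliced peak, which also raises percentages.

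The chemical cases are solved by changing reagents, but here you measure the floor. Amplify replicate genomic DNA beside the samples at comparable unspliced input, and test both peaks by dilution. If saturation is unavoidable, calibrate with about 1 to 1,000 copies of spliced RNA, using the linear range. Multiply interpolated copies by the cDNA dilution factor, divide by micrograms of RNA, and subtract the genomic background on that scale. Compare the temperatures using these corrected copies.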